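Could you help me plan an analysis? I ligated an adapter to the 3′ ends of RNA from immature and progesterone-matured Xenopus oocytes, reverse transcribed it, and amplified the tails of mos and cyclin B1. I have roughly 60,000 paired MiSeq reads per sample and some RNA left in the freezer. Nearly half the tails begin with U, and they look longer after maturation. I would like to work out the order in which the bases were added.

Reads like yours are the molecules that survived ligation, priming, PCR and sequencing, and all 60,000 share the preferences of those steps. This route can make U rival A at the first tail position when other methods find little enrichment. The cause is unsettled, and reprocessing the reads cannot exclude it, so step 3 matters most.

1. Look at your reverse transcription primer. If it ends in several thymidines, it favors A-ended RNA and cannot fairly count U-only or U-ended tails.

2. Merge the pairs and extract the bases between UTR and adapter, checking the boundary against the genome. At each position, calculate the U count divided by the number of tails reaching that position.

3. Go back to the freezer and make ribodepleted RNA-seq libraries from both stages, without adapter-anchored, gene-specific PCR. Score the mos and cyclin B1 reads that cross into the tail. A few dozen per transcript and stage can separate one half from a few percent. Direct RNA sequencing also helps, though scattered U calls may be homopolymer errors. Sanger clones test only sequencing and processing, because they inherit the ligation and PCR.

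4. For each transcript, ask separately whether the methods agree on the presence, frequency and location of non-A bases. Give each method's counts.

5. Interpret what agrees. If the initial U holds up, look for U followed by A within individual reads before suggesting an order of addition. If it fails or goes untested, describe it as a possibly technical amplicon observation and offer no mechanism.

6. Check the lengthening on a gel, with both stages processed together. Sequencing tends to underestimate length, but the direction of change can be right even when composition is wrong.

Evidence on this discrepancy is limited to a few transcripts and provides no correction factor. Your uridines could be real, and the new libraries will test that.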